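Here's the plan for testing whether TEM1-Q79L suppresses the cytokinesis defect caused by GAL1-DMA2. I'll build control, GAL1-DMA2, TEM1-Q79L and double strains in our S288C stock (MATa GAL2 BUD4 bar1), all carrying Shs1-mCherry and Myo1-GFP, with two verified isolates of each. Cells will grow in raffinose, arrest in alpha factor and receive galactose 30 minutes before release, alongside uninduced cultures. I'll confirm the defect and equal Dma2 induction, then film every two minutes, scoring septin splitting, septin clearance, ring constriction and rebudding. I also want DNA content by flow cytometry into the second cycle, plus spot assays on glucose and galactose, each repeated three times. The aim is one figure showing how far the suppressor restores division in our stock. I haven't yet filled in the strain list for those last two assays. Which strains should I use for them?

The only real choice is between the tagged strains you will film and untagged equivalents. Myo1-GFP and Shs1-mCherry could in principle add to the signal from a green or red DNA dye, but both are modestly expressed, and after ethanol fixation and protease treatment their contribution should be negligible beside stained DNA. Flow cytometry gives you no reason to drop them.

The tags could matter biologically, since a tagged septin or myosin may make the neck more sensitive to excess Dma2. However, all four genotypes carry both, and your control and uninduced cultures will show any substantial defect they cause alone. If they do sensitize the cells, switching to untagged strains would change the severity of the defect between panels, and you could no longer relate rescue in the movies to rescue on plates.

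Better growth on galactose could also reflect weaker GAL1 expression, but you are confirming equal Dma2 induction. The poor galactose uptake of ordinary S288C does not apply to your GAL2 stock, and two isolates make a chance suppressor unlikely. The TEM1-Q79L single will show whether that allele changes growth or DNA content by itself.

The cytometer measures DNA per particle, so daughters joined only by their walls can reach 4C in the second cycle just as cells that failed cytokinesis do. Routine sonication removes loose clumps, and your movies will show whether the ring constricted before rebudding. That comparison is most convincing when both measurements come from the same strains.

I am confident you need no further construction. Use the same four tagged genotypes, control, GAL1-DMA2, TEM1-Q79L and the double, with both isolates of each, for flow cytometry and spot assays, and go ahead with your three repeats.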